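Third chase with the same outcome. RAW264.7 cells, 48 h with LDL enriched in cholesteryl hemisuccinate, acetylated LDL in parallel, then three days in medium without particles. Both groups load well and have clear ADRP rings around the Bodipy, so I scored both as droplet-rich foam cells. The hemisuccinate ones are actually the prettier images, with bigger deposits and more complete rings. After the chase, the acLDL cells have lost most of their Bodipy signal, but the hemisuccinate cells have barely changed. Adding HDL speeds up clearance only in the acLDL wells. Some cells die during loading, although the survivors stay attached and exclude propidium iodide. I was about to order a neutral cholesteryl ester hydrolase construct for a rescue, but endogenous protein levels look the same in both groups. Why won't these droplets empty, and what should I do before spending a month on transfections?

My best bet is that much of the hemisuccinate cells' lipid is trapped in late endosomes and lysosomes, so hold off on the construct. Cholesteryl hemisuccinate can accumulate there and impair degradation, leaving LDL lipid out of reach of neutral hydrolase and poorly available to HDL. Bodipy stains both compartments, and with this loading even complete ADRP rings can surround endolysosomal lipid, whether the ADRP sits on that membrane or on unresolved neighbors. The evidence for this is mixed and it may not hold everywhere, so check your own cells before calling these droplets.

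First, costain LAMP1 or LAMP2, ADRP and Bodipy in both groups, before and after the chase. Fix in 4% PFA, permeabilize with 0.05% saponin, and take confocal z-stacks with single-stain and no-primary controls. Draw intensity profiles across deposits in single slices, using a threshold that leaves acLDL droplets LAMP-negative. LAMP peaks flanking the Bodipy core indicate an endolysosome, regardless of ADRP. Count only ADRP-positive, LAMP-negative structures as droplets, and report double-positive and unresolved ones separately. For a live check, pulse fluorescent dextran overnight before loading to label lysosomes. This is safer than LysoTracker, which fades if their pH rises. Lipid inside LAMP or dextran compartments would point you toward acidification and lysosomal acid lipase activity instead.

If the deposits really are ADRP-positive and LAMP-negative, the next candidate is continued re-esterification because efflux is poor. Add an ACAT inhibitor during the chase with about 50 µg/mL HDL. Clearance would show that hydrolysis works. Loading with the inhibitor is also informative, since it should largely prevent acLDL droplets while sparing lysosomal deposits.

Third, the survivors may be too stressed to clear lipid, as propidium iodide exclusion only shows intact membranes. Try half and a quarter of the dose. Count cells too, because dividing RAW cells dilute their droplets, and arrested ones would look as though they retain more. Measure cholesteryl ester and triglyceride per well, ideally by TLC with a hemisuccinate standard.

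If the imaging stays ambiguous, electron microscopy will distinguish membrane-bound deposits from cytosolic droplets. I would only order the construct if the deposits prove cytosolic and lysates show low neutral hydrolase activity, which equal protein levels do not exclude.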